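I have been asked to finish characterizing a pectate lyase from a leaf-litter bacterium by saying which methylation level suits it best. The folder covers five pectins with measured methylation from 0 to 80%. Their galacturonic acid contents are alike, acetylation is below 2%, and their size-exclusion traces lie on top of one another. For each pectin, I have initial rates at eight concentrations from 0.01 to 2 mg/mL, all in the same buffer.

The overlapping traces tell me that these five pectins share a chain-length distribution. I would worry if they were assorted products of different or unknown sizes. Some lyases run faster on shorter chains, so a fragmented, highly esterified product can make an enzyme appear to favor methyl groups. I would then need matched substrates, or about fifteen pectins and a regression that includes molecular weight.

Here size does not vary, so it cannot explain any difference in rate. There is nothing to adjust for and no reason to order more pectins. I can compare them directly by methylation.

I will fit v = Vmax·S/(Km + S) to each concentration series and tabulate Km, Vmax and Vmax/Km. Where a curve does not approach saturation, I will give only its initial slope, Vmax/Km. Then I will plot activity against measured methylation, stating the substrate concentration, since differences in Km show most in dilute solution. If the plot and the fitted constants favor the same methylation level, I will report that as the preference.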